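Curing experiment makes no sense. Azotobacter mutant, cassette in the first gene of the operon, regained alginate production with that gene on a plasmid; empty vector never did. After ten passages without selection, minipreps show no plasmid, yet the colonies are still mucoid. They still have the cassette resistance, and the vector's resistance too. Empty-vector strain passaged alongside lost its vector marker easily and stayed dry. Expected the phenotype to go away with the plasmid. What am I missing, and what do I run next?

Most likely the plasmid has integrated into the chromosome. Its insert provides homology for a single crossover, which keeps the cassette, the vector marker and an intact gene while leaving nothing to miniprep. The empty vector lacks that homology and is easily lost. The retained vector resistance tells you the strain isn't cured.

This also puts your complementation in question. A crossover downstream of the cassette places the plasmid's promoter and an intact gene ahead of the remaining operon, so the alginate could come from restored downstream genes.

The other serious possibility is a free plasmid that your minipreps miss, since alginate interferes with extraction and low-copy vectors yield little. A suppressor is less likely because it wouldn't explain the vector resistance.

I would run these in order:

1. Streak several colonies to purity and PCR for the vector backbone. Wash the cells first with saline containing about 10 mM EDTA to remove alginate. Include the original mutant and the early complemented strain as controls.
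2. Test early and passaged strains for integration with long-range PCR, pairing a backbone primer with a chromosomal primer outside the cloned region. Check both sides, allow for the cassette in the product size, and sequence any bands. A junction absent from a control mixture of mutant DNA and plasmid is good evidence.
3. In parallel, transform E. coli with the minipreps, using an early-passage prep as the positive control. Plenty of transformants carrying the original construct indicate free plasmid, although a few could come from excision. Free plasmid doesn't exclude an integrated copy.
4. Measure a downstream gene by RT-qPCR in wild type, mutant, empty-vector control, and early and passaged complemented strains. If it stays silent in mucoid cultures, your gene suffices. If expression returns with complementation, rescue implicates only the operon.
5. If the locus structure is ambiguous, get long-read genome sequencing. Azotobacter can carry many chromosome copies, so integrated and unaltered versions may coexist.

To finish the curing experiment, return to the earliest stock or a fresh transconjugant, and patch 100 to 200 colonies for loss of vector resistance every couple of passages. Sensitive, backbone-negative colonies should be dry. If they stay mucoid, check for a restored gene or a suppressor.

If integration keeps recurring or downstream expression has returned, complement from a neutral chromosomal site instead, ideally in an unmarked in-frame deletion, and recheck expression. That gives a cleaner test of the gene itself.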